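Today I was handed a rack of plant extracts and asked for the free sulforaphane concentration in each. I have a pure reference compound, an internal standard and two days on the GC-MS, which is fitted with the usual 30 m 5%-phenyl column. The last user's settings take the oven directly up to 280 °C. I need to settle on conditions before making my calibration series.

My first instinct is to turn down the injector and transfer line and leave the ramp alone. But time matters as well as temperature. Sulforaphane crosses those zones quickly, while it sits in the column for minutes and can decompose there.

So I will fix the oven first. With 1.5 mL/min helium, I'll give it 1 minute at 60 °C, rise at 10 °C/min and park at 150 °C for 14 minutes, extending that until the peak is finished. The 280 °C bake comes afterward. The injector can run at 225 °C with a 20:1 split, and the line at 280 °C.

How will I know it worked? I'll plot m/z 113 for 3-butenyl isothiocyanate over my whole reference run. Product made along the column smears into a hump just ahead of sulforaphane, so its normal early peak would understate the damage. With that region flat, I want product area divided by combined product and sulforaphane area below 0.01 before calibrating.

These settings aren't fully validated. I'll accept something faster only if no hump appears and the internal-standard ratio holds up.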